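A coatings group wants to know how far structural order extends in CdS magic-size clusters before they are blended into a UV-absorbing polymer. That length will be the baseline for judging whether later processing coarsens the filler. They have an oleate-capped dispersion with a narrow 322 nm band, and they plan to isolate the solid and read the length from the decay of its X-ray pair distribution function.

The PDF counts atom pairs at each separation r. For particles of similar composition, contributions add approximately by their share of atoms:

G(r) ≈ (1 − f)G_cluster(r) + fG_dot(r).

Here f is the share in ordinary quantum dots. Sharp cluster correlations vanish by 10–20 Å, leaving only fG_dot(r). Even a minority of dots therefore sets the apparent ordering length.

Purification can itself create dots from oleate-capped clusters, so the dispersion's spectrum cannot establish f in the solid. With no known value to subtract, the remedy is prevention. Prepare the cadmium precursor with phenylacetic acid, which gives clusters that tolerate washing, and wash only enough to remove free ligand.

The cluster term is also a mixture:

G_cluster(r) = xG_322(r) + (1 − x)G_311(r).

Even in powder, the isomer fraction x can fall at 15 °C and rise at 50 °C. Keeping it fixed requires rapid vacuum drying, prompt measurement and temperature control throughout.

The ligand's benefit is empirical, and experience across laboratories is uneven. Verify it by recording absorption before washing, after drying and after scattering. New long-wavelength absorption suggests that f grew, while movement toward 311 nm means that x fell.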